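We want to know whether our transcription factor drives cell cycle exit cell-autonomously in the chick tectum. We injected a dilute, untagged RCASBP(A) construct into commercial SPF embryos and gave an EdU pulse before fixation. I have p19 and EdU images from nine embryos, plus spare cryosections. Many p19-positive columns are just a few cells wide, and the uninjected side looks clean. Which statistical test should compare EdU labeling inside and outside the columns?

A paired comparison across embryos will work, but first establish which columns are infected. SPF embryos commonly express endogenous Gag, sometimes in narrow columns just like yours. Counting those as infected could dilute a real effect or create a false one. A clean opposite side cannot exclude a local patch, and negative flockmates cannot either.

1. Stain spare sections for EdU and subgroup A gp85 envelope, which distinguishes your vector from the subgroup E endogenous loci. Start the chicken antiserum at 1:5000 overnight at 4°C and detect with fluorescent anti-IgY.
2. Validate it yourself, since its support is anecdotal. Infected tissue should stain, whereas secondary-only controls and uninjected Gag-positive tissue should not. Otherwise, use a subgroup-specific gp85 in situ probe.
3. Classify cells by envelope, and confirm transgene expression separately.
4. For each embryo, subtract the EdU-positive fraction of nearby envelope-negative cells from that of envelope-positive cells in the same layer. Test those nine differences against zero.

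Compare with empty-vector embryos scored identically before attributing any difference to your factor.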